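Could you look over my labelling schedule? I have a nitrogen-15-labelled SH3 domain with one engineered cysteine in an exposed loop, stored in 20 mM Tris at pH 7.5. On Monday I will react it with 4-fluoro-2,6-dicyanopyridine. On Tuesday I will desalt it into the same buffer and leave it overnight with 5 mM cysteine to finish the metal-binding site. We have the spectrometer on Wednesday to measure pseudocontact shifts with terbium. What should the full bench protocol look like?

Change Tuesday's reaction to 0.5 M cysteine with 300 mM NaCl. You need both changes. Related cyanopyridine ligations make a few millimolar look sufficient, but this condensation is far slower, and your salt-free mixture would probably leave both nitriles untouched. Even with salt, it tends to stop after one addition below 100 mM cysteine.

1. On Monday, reduce the domain and remove the reductant. Incubate 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at pH 7.5 and 25 °C.
2. On Tuesday, remove excess reagent by exchanging into 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl.
3. Set up final concentrations of 50 µM protein, 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. The TCEP keeps cystine from precipitating. Incubate for 30 minutes at 25 °C.
4. Measure the intact mass. You want a gain of 335 Da over the untagged domain. A gain of 127 Da means no condensation, and 231 Da means only one. If either appears, verify the salt and cysteine concentrations before suspecting oxidation or waiting longer.
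5. Once conversion is complete, exchange into your low-salt NMR buffer. Determine the concentration at 280 nm, adding 6850 M⁻¹ cm⁻¹ to the domain's extinction coefficient so that you do not overestimate the protein and overdose the metal.
6. On Wednesday, titrate to about 0.6 terbium ions per tag, and prepare a diamagnetic reference likewise. Much more metal can broaden peaks and cause precipitation.

The full recipe works on a range of proteins, but evidence for the size of the salt effect is thin. If your domain needs gentler treatment, follow the mass over time in small aliquots at several concentrations of salt and cysteine before committing the labelled batch.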